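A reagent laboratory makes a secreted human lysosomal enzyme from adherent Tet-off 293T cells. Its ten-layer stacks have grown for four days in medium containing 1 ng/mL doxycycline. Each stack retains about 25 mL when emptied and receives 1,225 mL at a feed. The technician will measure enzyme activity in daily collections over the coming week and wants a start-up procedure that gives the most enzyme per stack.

Question 1: How much doxycycline remains after one change into drug-free medium?

Answer: Multiply the original concentration by the retained volume over the final volume: 1 × 25 / (25 + 1,225) = 0.02 ng/mL. This leaves out drug stored in cells, but the following day brings another fiftyfold dilution.

Question 2: What should the technician do, and would a buffer rinse help?

Answer: She should empty each stack gently, refill it promptly but slowly with warm drug-free medium, and even out the layers, without ever rinsing. She discards and replaces the medium at 24 hours, then collects daily from 48 hours. A rinse would remove little additional drug while tending to lower the overall output and its reproducibility, most likely by dislodging cells needed for later collections.

Question 3: How can she confirm the choice for this enzyme?

Answer: The practice comes from limited experience with vector producers, so she should test replicate vessels with and without rinsing. She should monitor shed cells and calculate Σ(activity per mL × mL collected) / growth area. An early reading alone could favor a culture that soon fades.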